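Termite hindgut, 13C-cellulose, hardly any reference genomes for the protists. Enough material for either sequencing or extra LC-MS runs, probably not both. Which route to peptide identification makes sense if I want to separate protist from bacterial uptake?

I'd choose sequencing, specifically a metatranscriptome covering both protists and bacteria, provided you can still run each sample once by LC-MS. Extra runs give more spectra, but de novo peptides still need reference sequences for taxonomy, and that is what your protists lack. RNA also avoids their large, repetitive genomes.

1. Sequence a pooled sample, making a poly(A) library for protists and an rRNA-depleted library for bacteria, at roughly 50 to 100 million read pairs each. Unlabeled nestmates on the same diet will do, so you may not need to spend labeled material at all. Check that depletion covers both eukaryotic and bacterial rRNA.

2. Assemble and predict proteins, then add termite sequences, public parabasalid and oxymonad data, gut bacterial genomes and contaminants. Check genetic codes, because some oxymonads read standard stop codons as glutamine.

3. Search at 1% FDR, including an unlabeled control. Heavy labeling reduces identifications, so use a short pulse or diluted label, or a search engine built for labeled data, such as Sipros.

4. Compare enrichment using only peptides unique to protists or bacteria. Classify transcripts by both homology and poly(A) enrichment, since some protist genes were acquired from bacteria and some bacterial RNA carries over.

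If you can only afford one library, use rRNA-depleted total RNA, which captures both groups. If the RNA is degraded, a metagenome will serve the bacteria well but the protists poorly. Extra LC-MS with de novo sequencing becomes the better choice if transcriptomes already exist for close relatives of your protists, or if a coarse comparison using conserved proteins such as tubulin is enough.

Take an early time point if you can, ideally within the first day, because bacteria also acquire label from protist fermentation products. And don't rely on size fractionation to separate the groups, as the flagellates carry abundant bacteria on and inside their cells.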